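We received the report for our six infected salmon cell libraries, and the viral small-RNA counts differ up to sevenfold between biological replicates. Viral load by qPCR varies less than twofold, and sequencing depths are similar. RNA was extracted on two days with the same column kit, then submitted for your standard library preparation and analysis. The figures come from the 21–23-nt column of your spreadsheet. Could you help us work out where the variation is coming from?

My first suspicion is a difference in small-RNA recovery between the two extraction days. Column retention of short RNAs depends strongly on the ethanol concentration, so it can change while the longer qPCR target is unaffected.

The quickest check is to label the libraries by extraction day and compare host miRNA counts and full length distributions. If miRNAs and viral reads fall together on one day, extraction is the likely cause. Recalculate viral 21–23-nt reads per million miRNA reads, and include day in the analysis, provided it isn't confounded with treatment.

If the variation instead follows rRNA or tRNA content, degradation is more likely. Host fragments can crowd out useful reads, while viral fragments inflate that column, which counts everything of that length. Look for similar increases at 18–20 and 24–30 nt, and poorer RNA integrity. If the RNA looks comparable but insert sizes differ, we should check our size selection and remake the affected libraries.

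Could you send us the extraction dates, kit protocol and any RNA traces? Should the reads leave it unclear, RT-qPCR for two abundant miRNAs in the leftover RNA will help separate extraction from library preparation. Lost small RNAs would mean extracting fresh or stored cells in one batch, using the small-RNA protocol with a spike-in added to the lysate.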